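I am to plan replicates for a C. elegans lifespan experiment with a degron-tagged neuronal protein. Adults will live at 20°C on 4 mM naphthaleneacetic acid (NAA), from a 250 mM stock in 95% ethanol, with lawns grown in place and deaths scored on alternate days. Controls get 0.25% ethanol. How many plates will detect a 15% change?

Before counting plates, I notice that the food must grow on the treatment. Anything that quietly reduces one group's nourishment gets credited to the variable under study. I remember that diluting the salts for Pichia yeast also shrinks its ammonium reserve, and its secreted product can then be destroyed, possibly through starvation.

My reserve is the lawn. Less food could extend life, and replication would only make me surer of the wrong explanation.

NAA may look like the safe substitute for natural auxin (IAA), but at 4 mM both, from ethanol, give poorer lawns than the potassium salt K-NAA from water. The evidence is only qualitative, and nobody knows whether acid or solvent is responsible, so I must count both as variables. My ethanol control also needs to be 1.52%.

I'll compare identically seeded lawns and, if they differ, feed equal amounts of concentrated bacteria. I can't simply adopt K-NAA and trust a negative result, because it and IAA can give different phenotypes, with neither always ahead. I'll pilot both on lifespan, with solvent and untagged controls, and calculate plate numbers from that variance.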